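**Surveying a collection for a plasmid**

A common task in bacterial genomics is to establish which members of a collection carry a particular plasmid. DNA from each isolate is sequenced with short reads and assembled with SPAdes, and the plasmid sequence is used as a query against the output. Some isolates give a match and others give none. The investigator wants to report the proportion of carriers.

That proportion is a minimum until the negatives have been checked in the reads. Assembly can erase a well-sequenced plasmid from contigs and final graph alike.

For every negative, align trimmed reads to the plasmid and the isolate's assembly together. Measure the fraction of plasmid bases covered and the ratio of median plasmid depth to median chromosomal depth, taking thresholds from known positives and negatives. Near-total coverage at a carrier's depth indicates presence, and plasmidSPAdes may then recover the sequence. If ample reads show nothing specific to the plasmid, write "not detected in the reads".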